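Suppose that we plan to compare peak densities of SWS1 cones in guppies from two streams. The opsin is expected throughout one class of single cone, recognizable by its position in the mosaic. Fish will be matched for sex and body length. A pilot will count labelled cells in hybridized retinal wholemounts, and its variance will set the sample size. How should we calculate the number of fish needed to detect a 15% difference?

Cone density changes with growth, but matching body lengths removes that common worry.

Before using any formula, notice that the variance will come from specimens whose outermost cells have been through prolonged, severe handling. When handling removes loosely secured material, it lowers the mean, and when it does so irregularly, it adds scatter. Nothing need look wrong. A concentrated baculovirus delivery stock still transfers genes after filtration, yet delivers far less protein, probably because its slack envelope tears and spills the contents.

The contents at risk here are photoreceptors. In damselfish, hybridization can produce lower and more variable densities, apparently through cell loss. The evidence comes from one species, but if guppies behave similarly, the pilot will call for too many fish, and all those fish will still underestimate the peak.

The calculation should therefore rest on fixed, unhybridized retinas. In each pilot fish, hybridize one eye to confirm which cone class expresses SWS1, checking both populations. Count that class by morphology in the other eye, with about 200 systematic random sites and finer sampling around the peak. Compare labelled and morphological densities regionally to check for a shortfall. Then enter the mean and between-fish standard deviation of the unhybridized peaks into the power calculation.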